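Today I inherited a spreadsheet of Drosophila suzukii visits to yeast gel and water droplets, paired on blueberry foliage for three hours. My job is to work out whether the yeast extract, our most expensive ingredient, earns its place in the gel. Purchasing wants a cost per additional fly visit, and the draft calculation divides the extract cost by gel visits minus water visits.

That subtraction credits the extract with every visit a moist lump would receive anyway. Plain agar can far outdraw water and sometimes rivals bait. Before costing anything, I need arenas pairing the gel with an equal volume of additive-free agar that stays raised throughout, plus arenas pairing agar with water to measure the blank's own pull. I will analyse these separately, since a blank's visits depend on its neighbour. If the gel does not beat agar, I have no demonstrated ingredient gain to price, although the extract might still encourage feeding.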